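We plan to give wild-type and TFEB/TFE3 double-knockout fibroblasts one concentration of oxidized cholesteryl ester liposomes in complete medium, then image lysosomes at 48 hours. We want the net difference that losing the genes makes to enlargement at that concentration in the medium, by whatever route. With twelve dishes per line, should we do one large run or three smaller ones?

Best answer: Before replicating a knockout comparison, ask whether it bundles effects that you need to separate. One deletion can disable several processes, which misleads when you assign the outcome to just one. These knockouts can accumulate less from the medium, probably through reduced pinocytosis, so failed delivery can pass for a failed response. Reports differ, and anyone claiming a role after uptake should check their cells' loads.

You, however, want the net difference by any route. Reduced uptake, if it occurs, belongs in your answer, so equal dosing is right.

Do three runs on separate days, each with two treated and two vehicle dishes per line. Average lysosomal area within each dish, subtract vehicle, and calculate the difference between lines for each run. Report the mean and its confidence interval as the total effect.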